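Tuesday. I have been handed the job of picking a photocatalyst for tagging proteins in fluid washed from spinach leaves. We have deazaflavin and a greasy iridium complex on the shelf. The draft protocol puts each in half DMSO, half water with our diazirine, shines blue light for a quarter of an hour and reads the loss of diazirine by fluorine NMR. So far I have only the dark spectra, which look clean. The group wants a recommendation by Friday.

Why so much DMSO? Only the iridium needs it, and our leaf fluid is aqueous. Once lit, deazaflavin will make dimethyl sulfone from it and wear itself out faster, so I could end up rejecting a good catalyst because of my solvent. I'll put deazaflavin in phosphate-buffered saline instead: 980 µL, plus 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO. That leaves just 2% DMSO. It will need its own dark control. The iridium can stay in the mixture under identical light, and I'll judge deazaflavin by its buffer run.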